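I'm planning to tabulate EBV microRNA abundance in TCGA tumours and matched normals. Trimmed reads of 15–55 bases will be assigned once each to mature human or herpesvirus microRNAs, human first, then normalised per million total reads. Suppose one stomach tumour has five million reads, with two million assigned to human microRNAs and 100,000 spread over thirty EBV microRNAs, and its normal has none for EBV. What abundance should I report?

Small RNA sequencing reads each mature microRNA, about 22 bases long, essentially end to end, so assigning a read amounts to matching it against a short catalogue of known sequences. Because you assign each read once and try human first, anything that fits both catalogues is counted as human. Dividing by total reads then corrects for sequencing depth.

Could other human fragments be passing as EBV? At 15 or 16 bases, an occasional chance match is possible, especially if mismatches are allowed. However, such matches would tend to give a trickle of reads or a pile on one or two sequences, and they should also appear in the normal tissue, which shares most of the same human RNA and goes through the same pipeline. You have 100,000 reads across thirty EBV microRNAs and none in the normal. Mismapping cannot plausibly produce that pattern. It is what you would expect from an EBV-positive gastric carcinoma, a subtype that makes up roughly a tenth of stomach cancers and strongly expresses the viral BART microRNAs.

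Your denominator is all five million reads, so the calculation is 100,000 ÷ 5,000,000 × 1,000,000, which gives 20,000 reads per million, or 2% of the library. For the individual microRNAs, divide each count by five. The thirty values will average about 670 reads per million, though they will probably be very uneven.

Label the column as reads per million total reads, since some tables use mapped microRNA reads as the denominator. On that basis, the same sample would give about 47,600 per million, or 4.8% of its 2.1 million assigned reads.

Report total EBV microRNA abundance as 20,000 reads per million for the tumour, and 0 (not detected) for the matched normal.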